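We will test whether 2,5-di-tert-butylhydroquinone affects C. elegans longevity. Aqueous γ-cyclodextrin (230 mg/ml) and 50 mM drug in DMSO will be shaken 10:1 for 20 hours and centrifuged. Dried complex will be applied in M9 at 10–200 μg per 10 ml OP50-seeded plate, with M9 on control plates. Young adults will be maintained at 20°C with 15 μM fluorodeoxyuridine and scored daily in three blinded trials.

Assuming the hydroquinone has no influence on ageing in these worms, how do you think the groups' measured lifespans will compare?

The control plates receive only M9, whereas treated plates receive γ-cyclodextrin as well as drug. Any effect of the carrier on survival would therefore look like a drug effect, so the question is whether there is enough carrier to have one.

Even if the top dose were entirely cyclodextrin, 200 µg in 10 ml is 20 µg/ml, or roughly 15 µM. Cyclodextrins generally need millimolar concentrations to strip lipids from membranes, and the γ form binds cholesterol weakly compared with the β forms. At this level it should neither injure the worms nor appreciably deprive them of dietary sterol. The surface concentration will be higher just after application, but this water-soluble carrier will diffuse into the agar over a period that is short relative to their lifespan.

It is also negligible as food. Complete digestion would give roughly 0.1 mM glucose, well below the millimolar additions used to shorten worm lifespan, and 0.2 mg is little for the bacteria beside the roughly 25 mg of peptone in a standard plate. Residual DMSO cannot exceed the mass of the powder applied, which caps it at about 0.002% of the plate. Temperature, OP50, M9 and fluorodeoxyuridine are shared by all groups, and scoring is blinded. A cyclodextrin-only group would be a closer formal control, but its absence is unlikely to change the outcome at these doses.

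If the hydroquinone has no influence on ageing, treated and control worms should have essentially the same lifespan. Expect overlapping survival curves with medians of roughly two to three weeks, and chance differences of a day or so that follow no consistent dose trend across the three trials.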